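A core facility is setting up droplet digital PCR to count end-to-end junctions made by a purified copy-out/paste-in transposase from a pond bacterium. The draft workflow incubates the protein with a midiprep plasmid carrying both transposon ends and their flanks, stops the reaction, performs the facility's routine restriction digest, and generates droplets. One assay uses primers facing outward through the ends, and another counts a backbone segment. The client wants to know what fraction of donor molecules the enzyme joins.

**1. Why might this workflow report almost nothing from an active enzyme?**

The transposase encounters supercoiled donor, which can suppress end joining even for an enzyme that integrates best into supercoiled targets. The routine digest comes too late. However sensitive droplets are, they cannot count junctions that were never made.

**2. How should the experiment be run?**

First, cut the donor once in the backbone, away from the ends, flanks and reference amplicon. Verify the digest and purify the DNA before adding transposase. Make this the main condition, with equal supercoiled donor alongside, and compare them before adjusting metals or temperature.

Include a one-ended linear donor and a reaction with inactive transposase or no protein. Begin with submicromolar enzyme to limit aggregation, and choose the incubation from a time course. After stopping, linearize the supercoiled sample so that amplification is comparable.

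Validate the product by ordinary PCR. Its length should be the sum of both primer-to-end distances plus a short spacer. Clone it and screen a few dozen colonies, since true junctions may be a minority. Each spacer should match the flank of the attacked end, which may be either one.

Then run the droplets. For each assay, mean copies per droplet equal −ln(fraction of negative droplets). Correct for dilution, subtract control background, and compare junction copies with backbone copies. Only one strand carries the junction, so check strand counting if the DNA was denatured before partitioning.

If no junctions appear, test integration into supercoiled target using precleaved ends longer than about 25 base pairs that include the whole subterminal binding site.

**3. What can the facility conclude?**

It can report a joined fraction for each stated donor form. The preference for linear donor rests on endpoint PCR with one enzyme, so its size is unknown and it may not apply elsewhere or in cells. Adding relaxed circular donor would help distinguish loss of supercoils from an effect of free DNA ends.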